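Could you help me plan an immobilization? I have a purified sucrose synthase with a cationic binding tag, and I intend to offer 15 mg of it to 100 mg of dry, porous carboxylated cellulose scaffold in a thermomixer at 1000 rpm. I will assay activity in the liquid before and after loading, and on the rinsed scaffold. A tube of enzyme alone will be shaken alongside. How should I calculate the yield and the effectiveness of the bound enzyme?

Add a protein assay. Under these conditions the enzyme left in solution becomes less active per milligram, so counting all missing activity as bound gives about twice the yield and half the effectiveness of a protein balance. Your enzyme-only tube cannot reveal a loss that needs the scaffold.

Measure total protein and activity in the starting solution (P₀, A₀) and in the supernatant plus rinses (P₁, A₁). Blank the protein assay with buffer shaken with scaffold, and check for precipitate, which would count as bound.

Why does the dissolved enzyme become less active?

The cause is unsettled. Shaking with scaffold may inactivate enzyme that stays dissolved. Alternatively, the scaffold may favor the active molecules in a partly inactive preparation, in which case protein-based effectiveness overstates what they retain. The gap alone cannot distinguish these.

Either way, calculate protein yield as (P₀ − P₁)/P₀ and effectiveness as the scaffold's total activity divided by [(P₀ − P₁) × A₀/P₀]. If A₁/P₁ is below A₀/P₀, also report (A₀ − A₁)/A₀ as apparent activity yield, and state that effectiveness is based on bound protein.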